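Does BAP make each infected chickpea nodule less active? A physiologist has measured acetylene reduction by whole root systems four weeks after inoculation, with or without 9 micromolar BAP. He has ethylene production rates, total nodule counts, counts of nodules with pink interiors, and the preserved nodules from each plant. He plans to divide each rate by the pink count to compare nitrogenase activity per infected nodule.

Mature pseudonodules on cytokinin-treated chickpea can be pink and peripherally vascularised while holding no rhizobia. They can therefore enter his denominator while adding no rhizobial activity.

Suppose I infected nodules each have activity s, giving a plant rate R = sI. If those nodules and P pseudonodules are pink, his calculation returns:

R/(I + P) = s × I/(I + P).

Were P equal to I, activity would appear halved although no nodule had changed.

Recovering s requires a cellular estimate of I. Sample each plant's N structures randomly across all colours, cut central sections, and stain them in 0.05% toluidine blue at pH 4.4. Find the fraction f of scorable structures having large central cells with dark purple contents, ignoring wall staining. Then I is approximately Nf, and:

Estimated s = R/(Nf).

Use each plant's own f. If it is zero, section more structures before attempting a ratio.

Support for the colour effect is qualitative, and misclassification on inoculated BAP plants is unmeasured. He should confirm that his staining separates uninoculated BAP references from inoculated solvent references.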